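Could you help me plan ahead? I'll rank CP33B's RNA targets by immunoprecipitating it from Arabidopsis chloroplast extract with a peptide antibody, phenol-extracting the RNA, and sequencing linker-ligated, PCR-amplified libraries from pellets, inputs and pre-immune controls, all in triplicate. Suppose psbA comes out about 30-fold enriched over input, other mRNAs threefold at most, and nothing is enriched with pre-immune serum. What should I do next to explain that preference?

Map where CP33B binds on psbA, then test whether the purified protein prefers that region on its own. This will tell you whether the preference comes from RNA recognition or from something else in the chloroplast.

The enrichment is sound enough to build on. Ligation and PCR do favour some sequences, but psbA has the same sequence in pellet and input, so those biases largely cancel in the ratio. What remains is very unlikely to create a tenfold lead over every other mRNA in triplicate while leaving the pre-immune libraries flat.

For mapping, use UV crosslinking and limited RNase digestion before immunoprecipitation, then sequence the protected fragments. Digestion matters because an intact transcript comes down whole wherever the protein sits. A sharp peak would suggest a specific sequence or structure, whereas broad coverage would suggest multiple sites or coating.

Next, measure binding of recombinant CP33B to the mapped regions by gel shift or fluorescence anisotropy, competing with length-matched pieces of weakly enriched mRNAs. Mutate candidate sites, and transplant them into a poor target to see whether binding follows.

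If the purified protein reproduces the preference, test its two RNA recognition motifs separately to locate the specificity. If it binds everything similarly, look for partners by immunoprecipitation and mass spectrometry, with and without RNase. Also examine availability on sucrose gradients, since a large ribosome-free pool of psbA could offer CP33B more exposed RNA.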